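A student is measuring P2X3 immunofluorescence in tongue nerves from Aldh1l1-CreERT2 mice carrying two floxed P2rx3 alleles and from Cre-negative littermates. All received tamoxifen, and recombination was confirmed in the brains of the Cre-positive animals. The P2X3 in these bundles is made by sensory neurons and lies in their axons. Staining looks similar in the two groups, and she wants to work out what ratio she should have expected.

Nerve fluorescence is the sum of contributions from each cell type. This driver can reach tongue Schwann cells, so staining can fall when those cells make the floxed protein. If they supply a share f of the signal and lose a fraction d of their protein, the ratio to controls is (1 − f) + f × (1 − d), or 1 − f × d.

Here the signal is axonal, so f is effectively zero and the expected ratio is one. She can compare background-subtracted means per mouse as usual and report similar staining as the expected result.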